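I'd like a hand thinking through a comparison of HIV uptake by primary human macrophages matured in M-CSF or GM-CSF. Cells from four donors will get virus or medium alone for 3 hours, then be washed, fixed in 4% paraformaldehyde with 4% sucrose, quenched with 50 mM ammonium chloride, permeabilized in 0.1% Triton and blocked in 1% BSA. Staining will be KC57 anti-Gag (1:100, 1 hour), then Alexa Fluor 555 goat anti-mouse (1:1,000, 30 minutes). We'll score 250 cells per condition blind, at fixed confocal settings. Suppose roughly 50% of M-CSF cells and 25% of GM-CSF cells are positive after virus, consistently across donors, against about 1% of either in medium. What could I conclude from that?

Macrophages are autofluorescent and carry Fc receptors that BSA does not specifically block, so false red signal deserves consideration. The medium controls, however, have the same cells, antibodies and settings, and give about 1% positives, or two to three cells in 250. Virus gives roughly 125 and 63. To explain the gap, background would have to rise about 25-fold in frequency, selectively after three hours with virus. That is implausible, and subtracting the measured background leaves 49% against 24%.

Timing determines what the Gag represents. Endocytosis takes minutes, whereas reverse transcription, integration and new Gag synthesis in macrophages take roughly a day or more. The signal therefore comes from incoming particles, each carrying a couple of thousand Gag molecules. Some may remain on the surface after washing, but three hours allows ample internalization, and confocal sections can show whether the puncta lie inside the cell. Degradation also competes with uptake over this period, so the measurement reflects virus taken up and still retained.

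The scoring is not saturated, since both percentages sit well above background and well below 100%. Counting error is roughly three percentage points per condition, small beside a 25-point gap repeated across four donors. A positive or negative score does not measure particles per cell, though, so twice as many positive cells need not mean exactly twice as much virus.

The supported conclusion is that about twice as many M-CSF as GM-CSF macrophages have acquired detectable HIV Gag after three hours, consistent with greater uptake by M-CSF cells. Background staining does not account for it. The result concerns early capture and uptake, and any claim about fusion or productive infection would need a separate assay.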